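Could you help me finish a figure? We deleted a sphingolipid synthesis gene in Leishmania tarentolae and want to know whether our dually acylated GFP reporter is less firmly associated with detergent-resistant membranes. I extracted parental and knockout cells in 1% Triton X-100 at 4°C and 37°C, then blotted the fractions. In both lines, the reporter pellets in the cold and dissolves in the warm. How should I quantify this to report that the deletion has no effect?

Hold that conclusion until you have tried an intermediate temperature. Cold keeps even loosely associated protein insoluble, and 37°C releases even firmly associated protein, so your blots could conceal a large difference.

Pilot several temperatures on parental cells, starting around 20°C, which has only limited evidence behind it. Choose the one where the reporter just begins to dissolve, then fix it before testing the knockout.

Extract washed, mid-log cells at 10⁷/mL in 150 µL of pre-equilibrated 1% Triton X-100 in PBS for 10 minutes in a controlled block. Spin at 1,000 × g for 5 minutes and resuspend the pellet in 150 µL. Clear the supernatant at 17,000 × g for 10 minutes at the extraction temperature. Blot equal volumes and compare background-subtracted pellet/soluble ratios by Welch's t-test, using at least three biological replicates.

Keep both extremes as controls, and confirm that cytosolic GFP stays soluble. Extra release from the knockout only at the middle temperature would mean weakened association, though it would not identify the cause.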